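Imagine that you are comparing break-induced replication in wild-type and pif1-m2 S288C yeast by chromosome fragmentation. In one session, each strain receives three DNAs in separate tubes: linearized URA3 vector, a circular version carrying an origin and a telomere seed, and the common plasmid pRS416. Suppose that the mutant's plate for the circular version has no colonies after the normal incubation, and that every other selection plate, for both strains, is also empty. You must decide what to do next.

Question 1. When would an empty control plate point to a poor match between plasmid and genotype?

Answer. It would do so if the failure were selective. A circle carrying an origin and a telomere seed can give no transformants in pif1-m2 even though it needs no repair. In that situation, the same circle still transforms wild type, and pRS416 still transforms the mutant. Those two successes show that the DNA is usable and the mutant cells are competent. The response is then to normalize all strains to pRS416.

Question 2. Do these plates fit that pattern?

Answer. They do not. Wild type gave nothing with the circle, and pRS416 gave nothing in either strain. The failure is specific to neither strain nor plasmid, which points to something shared by the transformations. Changing denominators would only replace one zero with another. No efficiency can be calculated, and these plates say nothing about repair in the mutant.

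Question 3. What should you do, and in what order?

Answer. Carry out ordinary transformation troubleshooting. First, check the plates by streaking a known Ura+ strain on the same batch, and confirm that the medium supplies everything else your strains require. Second, check that the cells survive the procedure by plating a treated sample on rich medium. Third, review the culture's growth stage and the heat-shock time and temperature, and replace suspect reagents, such as the PEG, lithium acetate or carrier DNA. Fourth, verify the concentration and integrity of the plasmid DNA. Fifth, transform freshly grown wild type with a trusted plasmid preparation, including a tube without plasmid as a negative control.

Once colonies return, repeat the assay with 100 ng of linearized vector or pRS416 in parallel for both strains, dividing vector counts by pRS416 counts as in any comparison that includes pif1-m2. Today's job is to get the cells, reagents and plates working.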